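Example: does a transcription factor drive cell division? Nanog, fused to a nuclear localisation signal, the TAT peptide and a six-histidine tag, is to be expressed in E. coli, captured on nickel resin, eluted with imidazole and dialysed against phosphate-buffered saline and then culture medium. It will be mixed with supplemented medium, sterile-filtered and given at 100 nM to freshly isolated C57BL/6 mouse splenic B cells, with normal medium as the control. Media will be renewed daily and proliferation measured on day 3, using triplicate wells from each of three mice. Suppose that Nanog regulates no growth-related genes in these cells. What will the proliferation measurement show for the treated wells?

If Nanog regulates no growth-related genes, any difference from the control must come from something else in the preparation. Normal medium controls for none of those other components.

One candidate is the tagged, cell-penetrating protein itself. TAT peptides can disturb membranes, but generally at micromolar concentrations, and neither TAT nor a histidine tag is an established B-cell mitogen. At 100 nM, a substantial effect from either is unlikely.

The more serious candidate is endotoxin from E. coli. Lipopolysaccharide routinely accompanies proteins through a single nickel purification and can associate with cationic sequences such as TAT. It forms aggregates that are retained during dialysis, yet it passes through a sterilising filter. Mouse splenic B cells respond to it directly through TLR4, and C57BL/6 is a fully responsive strain. For a fusion of roughly 40 kDa, 100 nM is about 4 μg/mL. Contamination at 0.1–1% by mass, plausible without a removal step, would supply roughly 4–40 ng/mL of lipopolysaccharide, renewed daily. That is below a maximal mitogenic dose but reaches the range where B cells begin to respond, and bacterial lipoproteins or DNA could add to it. Because unstimulated B cells barely divide and many die by day 3, even a partial response would stand out.

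The treated wells will most likely show more proliferation than the controls, reproducibly across all three mice, even though Nanog contributes nothing. The size will depend on the batch's contamination. To test Nanog itself, the protein should be depleted of endotoxin, assayed for what remains, and compared with an identically prepared DNA-binding-deficient TAT-Nanog. Activity that survives boiling, or falls with polymyxin B or in TLR4-deficient B cells, would point to the contaminant.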